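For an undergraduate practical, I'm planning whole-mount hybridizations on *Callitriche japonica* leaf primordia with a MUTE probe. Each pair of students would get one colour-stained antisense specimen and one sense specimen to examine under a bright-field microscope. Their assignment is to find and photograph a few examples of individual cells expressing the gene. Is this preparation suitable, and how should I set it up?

Yes, colour staining detects scattered MUTE cells in this plant. The time to be wary is when mapping the limits or overlap of domains, since the stain shows SPCH only at the primordium base although amplified fluorescence with clearing and confocal imaging shows apical cells too. Your students are collecting examples of positive cells, which requires neither a boundary nor a complete count. Develop both specimens for your ordinary time, confirm that the sense specimen is blank, and have the class photograph clearly stained cells.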